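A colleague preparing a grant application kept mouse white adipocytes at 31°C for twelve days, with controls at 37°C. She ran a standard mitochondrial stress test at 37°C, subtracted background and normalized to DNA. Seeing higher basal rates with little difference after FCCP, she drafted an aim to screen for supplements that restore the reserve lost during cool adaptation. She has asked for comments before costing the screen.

Repeat the comparison with both groups assayed at 31°C, alongside a 37°C run, before budgeting for any supplements. There may be no deficit to repair. Cool-adapted adipocytes can have a greater FCCP-stimulated maximum that is concealed at 37°C. Because their elevated basal rate survives warming, the reserve looks depleted.

Calculate maximal minus basal respiration, and compare both that reserve and the maximum between groups at each temperature. For now, the application should say: "Basal respiration increased. Maxima were similar at 37°C, a condition that can mask an increase, so effects on capacity and reserve remain unresolved."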